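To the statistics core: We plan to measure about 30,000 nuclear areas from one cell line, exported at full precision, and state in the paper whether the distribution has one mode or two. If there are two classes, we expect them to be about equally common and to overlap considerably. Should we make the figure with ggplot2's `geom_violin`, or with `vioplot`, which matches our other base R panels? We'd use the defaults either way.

Thank you for mentioning the claim that the figure must support, because it makes this more than a choice of style. Each function estimates a curve by averaging over nearby values, and each decides for itself how far that averaging reaches. When it reaches across the trough between two peaks, they are drawn as one. Identical data can thus give different peak counts in different packages.

Overlapping nuclear classes would leave only a slight trough. With equal Gaussian groups about 2.5 within-group SD apart, at roughly your sample size, default `vioplot` shows a single bulge while the ggplot2 violin shows both modes. Heavier smoothing is the probable explanation, though you couldn't predict this from a textbook bandwidth formula, and it may vary by version. Matching your other panels could lead you to report one size class where there are two.

Use `geom_violin`, and don't write "unimodal" on the strength of a bulge alone. Run `diptest::dip.test` on the areas, and take a small p-value as evidence against one mode however smooth the figure looks. Confirm the shape with `DataVisualizations::MDplot`, which needs no tuning. In the paper, name both the test and the plotting function. If nothing turns up, write "no evidence of multimodality", and we can simulate mixtures at your sample size so that you can state what separation you could have detected.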